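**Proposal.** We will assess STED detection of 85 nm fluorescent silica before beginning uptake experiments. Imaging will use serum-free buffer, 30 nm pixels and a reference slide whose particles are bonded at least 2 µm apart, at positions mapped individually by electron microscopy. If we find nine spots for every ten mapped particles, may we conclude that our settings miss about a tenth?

**Review.** A shortfall of objects can mean that neighbours have been merged rather than missed, and the serum-free buffer brings that to mind. On cells, silica without serum can collect into micrometre-sized agglomerates that overwhelm STED detectors and cannot be segmented.

Merging, however, needs particles that are close together or free to meet. Yours are anchored at separations more than twenty times the lateral resolution of about 75 nm, so no two can share a spot. Each mapped position without a signal is therefore a particle that went undetected. The conclusion would be sound for this slide and these settings. Please proceed as written.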